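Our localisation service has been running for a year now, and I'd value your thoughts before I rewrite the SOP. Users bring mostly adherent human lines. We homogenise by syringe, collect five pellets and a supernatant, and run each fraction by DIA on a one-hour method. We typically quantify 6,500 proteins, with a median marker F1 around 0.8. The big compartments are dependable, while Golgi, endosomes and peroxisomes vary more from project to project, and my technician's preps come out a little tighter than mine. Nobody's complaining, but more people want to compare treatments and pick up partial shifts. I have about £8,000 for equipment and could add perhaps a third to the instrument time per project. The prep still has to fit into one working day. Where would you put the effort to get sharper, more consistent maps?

Your maps are already good. I'd put the money into homogenisation, the likeliest source of your operator difference, and the instrument time into replication.

- Buy a ball-bearing homogeniser, which should fit your budget. Start around 10 to 12 µm clearance and titrate passes per line to roughly 90% breakage with intact nuclei.
- Run four biological replicates if you currently run three, preparing treated and control together. This helps partial shifts more than longer gradients would.
- Watch your technician and write down their technique, especially supernatant removal. Fix confluence, cell concentration and timings, with one operator per project.

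Before adopting the SOP, both prepare the same harvest with each homogeniser, comparing replicate scatter and compartment F1. If Golgi, endosomes or peroxisomes are a project's focus, spend its extra time on two more spins around their peaks instead.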